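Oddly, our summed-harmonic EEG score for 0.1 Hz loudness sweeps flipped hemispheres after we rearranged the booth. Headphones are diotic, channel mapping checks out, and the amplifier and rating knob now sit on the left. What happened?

Most likely, people now turn the knob with their left hand. Tracking the sweeps can add peaks at 0.2 and 0.3 Hz, so your summed score includes sensorimotor activity, which is strongest opposite the working hand.

Ask which hand they used, then compare the old and new scalp maps for each harmonic separately. A shift from around C3 to C4 supports this, particularly at 0.2 Hz, since knob speed peaks twice per cycle. If the difference is near F7 and F8, check horizontal EOG for glances towards the knob. The amplifier is a less likely cause, but if the effect sits at a few edge electrodes, secure the leads away from the moving arm and headphone cable.

To settle it, leave the amplifier where it is and run two or three people with left-hand rating, right-hand rating and listening only, for about five to ten minutes each with central fixation. A motor contribution will reverse with the hand and fade without rating. If the asymmetry survives all three, move the amplifier back and retest.

Rescore using 0.1 Hz alone, which rating probably affects less, and check it against listening only. First remove any brief responses to each loudness rise, since their repetition mimics an oscillation. Sound this slow may leave no peak above neighbouring bins. If so, report no reliable response.

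For an auditory measure, record with hands still and collect ratings separately, including harmonics only if they persist without rating. If ratings must be simultaneous, counterbalance hands within participants, though this only balances the motor activity. Analyse the two existing layouts separately, and treat the earlier lateralisation with equal caution.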